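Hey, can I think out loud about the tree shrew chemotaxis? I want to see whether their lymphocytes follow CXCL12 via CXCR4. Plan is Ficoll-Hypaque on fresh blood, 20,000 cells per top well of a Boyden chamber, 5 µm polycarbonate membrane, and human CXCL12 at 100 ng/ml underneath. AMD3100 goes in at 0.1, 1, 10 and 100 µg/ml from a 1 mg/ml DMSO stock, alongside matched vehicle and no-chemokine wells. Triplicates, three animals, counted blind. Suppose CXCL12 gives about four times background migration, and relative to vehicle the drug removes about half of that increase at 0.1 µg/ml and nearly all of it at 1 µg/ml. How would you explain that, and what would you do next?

I'll start by converting to molar amounts. CXCL12 at 100 ng/ml is about 12 nM, a sensible chemotactic concentration. AMD3100 at 0.1 µg/ml is roughly 0.13 to 0.2 µM depending on the salt, and 1 µg/ml is 1.3 to 2 µM. Partial and then nearly complete inhibition across that range fits CXCR4 antagonism. Even 20,000 cells with a generous 100,000 receptors each carry only about 3 femtomoles of receptor, against several picomoles of drug in 50 µl, so the drug won't run out.

Could I just be looking at dead cells? Killing would have to disable a large share of them at 0.1 µg/ml and most at 1 µg/ml within a few hours. AMD3100 is generally tolerated by lymphocytes at far higher concentrations, so that is unlikely. Migration also falls from four times background to about 2.5 and then to about one, whereas wholesale killing should push it below background.

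Then I check the solvent. A 1 mg/ml stock gives 0.01%, 0.1%, 1% and 10% DMSO across the series. The two doses carrying the result are harmless in that respect, but 1% may affect motility and 10% will probably suppress it and injure cells. Matched vehicle would reveal that, though it couldn't make the top dose interpretable.

So I'd read this as tree shrew lymphocytes responding to human CXCL12 through CXCR4, with half-maximal inhibition at roughly 0.1 µg/ml. Next I'd run about 0.01 to 3 µg/ml at constant low DMSO, or use the water-soluble salt, and drop the 100 µg/ml condition. I'd add equal CXCL12 on both sides of the membrane to separate directed migration from increased random movement. A viability stain and an unrelated attractant at 1 µg/ml drug would round out the specificity case, and I'd expect both to be unaffected.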